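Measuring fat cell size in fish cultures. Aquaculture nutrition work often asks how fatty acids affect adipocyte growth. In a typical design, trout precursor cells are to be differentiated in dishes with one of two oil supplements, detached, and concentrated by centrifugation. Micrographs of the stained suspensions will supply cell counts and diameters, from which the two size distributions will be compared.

A size distribution describes only the cells that survive collection. Taking the surface because fat floats, or the pellet because cultured cells usually sink, can leave out the cells of interest. Mammalian cultures show both behaviours: mouse OP9 adipocytes pellet after six days of induction, whereas C3H10T1/2 cultures yield floating ones. The cause is unknown, and neither pattern can be assumed for trout.

Test each supplement separately. Mix the suspension well and reserve an aliquot without spinning it. Centrifuge a second small sample under the intended conditions, then examine its surface, supernatant and pellet. Count lipid-rich objects as cells only if they have a nucleus, since free oil also stains. Compare the recovered numbers and diameters with the reserved aliquot to see whether any size class has gone missing.

Collect the main samples according to the result. Where adipocytes float, lift off and wash the layer. Where they sink, resuspend the pellet. Where they occur in both places, keep both and combine them before measuring sizes.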